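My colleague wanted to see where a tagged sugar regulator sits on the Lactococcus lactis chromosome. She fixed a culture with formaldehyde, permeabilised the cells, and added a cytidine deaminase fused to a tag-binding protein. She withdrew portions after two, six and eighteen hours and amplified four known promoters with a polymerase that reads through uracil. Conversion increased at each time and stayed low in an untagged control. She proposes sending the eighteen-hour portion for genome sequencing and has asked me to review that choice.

These data arise as tethered enzyme converts nearby cytosines to uracils, which are later read as thymines. When that happens in a growing culture, a late harvest can disappoint, because editing may peak near one day and then recede, probably as fitter cells take over. Her cells were fixed before the enzyme arrived. None can divide, so their proportions cannot shift, and conversion should simply climb towards a plateau. Her choice is sound. She should sequence the eighteen-hour portion together with its matching untagged control.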